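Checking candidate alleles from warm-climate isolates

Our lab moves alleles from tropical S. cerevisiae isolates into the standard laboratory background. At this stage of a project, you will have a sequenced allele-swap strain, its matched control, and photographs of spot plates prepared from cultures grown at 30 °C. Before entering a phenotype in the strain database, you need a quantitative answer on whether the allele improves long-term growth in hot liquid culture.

Never enter "no effect" on the strength of one overnight run. For the first day or two in the heat, a better strain can be indistinguishable from its control, perhaps because both still depend on proteins and lipids from the preculture.

1. Start ten YPD precultures at 30 °C, each from a different colony and five from each strain, to obtain independent lineages.
2. Set a shaker to 200 rpm and about 40 °C, steady to within 0.5 °C. The control should struggle but grow, since harsher heat can overwhelm a useful allele too.
3. Seed one flask per lineage with 20 mL of YPD at OD600 0.1. Carry a duplicate set at 30 °C to reveal any advantage unrelated to heat.
4. At the same hour daily, log each density and reseed a fresh flask at 0.1. For a 20 mL total, carry over 2 divided by the measured OD600, in millilitres. Only continued division dilutes out old cell contents, so an ageing flask is no substitute, and neither is ignoring the first few hours.
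5. **Keep going for seven passages, whatever the first two show.** Stopping early is the easiest way to lose a real phenotype.
6. Graph all the readings, and add days until both strains' trends are flat. There is little evidence on how the delay varies among alleles, so let the graph decide. Significance does not demonstrate stability.
7. Reduce each lineage to its average over a stable window specified in advance, normally the final three days, because repeated readings are not separate replicates. Apply a two-sided Welch's t-test to those averages.
8. Accept a lead that is shared among lineages on consecutive days. If one flask suddenly pulls ahead, it may have mutated, so retest with independent transformants.
9. Report the result as 24-hour density, which blends lag, rate and yield. To report a rate, follow a late passage with a full growth curve.

This phenotype does not describe survival of a brief heat shock or performance in a one-off hot batch.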